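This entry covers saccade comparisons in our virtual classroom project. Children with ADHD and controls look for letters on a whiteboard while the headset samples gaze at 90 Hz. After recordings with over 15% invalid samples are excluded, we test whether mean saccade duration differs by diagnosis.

Most people would now compare groups directly. However, even slight loss can clip saccades, making the worse-tracked group's movements look briefer.

1. Compare each child's percent invalid samples across groups, because passing exclusion does not ensure balance.
2. Fit `duration ~ group + age + sex`, then add continuous `percent_invalid`. Include it even if ADHD causes the loss, since clipping is measurement error.
3. Report both estimates with confidence intervals, so readers see the change. A difference that disappears cannot be separated from tracking quality, though it may be real.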